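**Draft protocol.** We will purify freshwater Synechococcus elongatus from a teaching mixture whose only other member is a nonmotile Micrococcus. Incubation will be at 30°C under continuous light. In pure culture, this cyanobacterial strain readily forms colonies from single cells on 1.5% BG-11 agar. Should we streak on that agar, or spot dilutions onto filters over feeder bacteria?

**Comments.** Separating a small phototroph from its companions can fail when they move freely and it cannot grow without them. Marine picocyanobacteria often need such partners, which probably swim to their colonies through soft agar. Dried spots on a filter above live helpers address both problems.

Here the contaminant cannot swim, the surface is firm, and the cyanobacterium grows alone. These are the textbook conditions for streaking, so feeders would add nothing.

1. Streak the mixture for single colonies on 1.5% BG-11 agar.
2. Incubate in the light at 30°C until green colonies appear.
3. Restreak a well-isolated colony.
4. Make the routine purity check on rich medium, and transfer a clean colony to liquid BG-11.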